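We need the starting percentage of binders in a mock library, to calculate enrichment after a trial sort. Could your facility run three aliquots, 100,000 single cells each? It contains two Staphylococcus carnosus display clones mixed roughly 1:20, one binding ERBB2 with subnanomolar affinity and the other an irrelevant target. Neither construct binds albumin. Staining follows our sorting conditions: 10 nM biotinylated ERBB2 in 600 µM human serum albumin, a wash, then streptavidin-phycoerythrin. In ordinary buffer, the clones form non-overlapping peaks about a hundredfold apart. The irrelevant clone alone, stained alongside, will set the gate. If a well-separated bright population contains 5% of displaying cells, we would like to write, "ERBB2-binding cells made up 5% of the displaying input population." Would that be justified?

I need bright cells to be the ERBB2 clone, essentially all displaying cells of that clone to be bright, and the denominator to match the sentence.

The hundredfold separation was seen in ordinary buffer, so I first wonder about 600 µM albumin, a 60,000-fold excess over target. Neither construct binds it, which removes competition for the displayed proteins. Any free biotin it carries should largely leave in the wash before streptavidin arrives, and altered background will show in the irrelevant clone stained alongside.

Could binders be missed? At 10 nM, a subnanomolar binder should be over 90% occupied at equilibrium. Modest ligand depletion or dissociation would dim the clone as a whole, and the count would hold as long as its peak stayed separate. The claim is already conditional on that separation. Finding 5% would also agree with the roughly 1:20 mixture.

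Counting is no obstacle. I expect about 5,000 bright events per 100,000, giving a sampling error near 0.07 percentage points, and three aliquots will show handling variation. Staphylococci can clump, but the request specifies single cells.

That leaves the word "displaying". Phycoerythrin alone can't distinguish an irrelevant displayer from a cell displaying nothing, and I haven't been told how displaying cells are identified. The proposed result is expressed as a share of them, so the sentence holds provided that denominator comes from a display marker. Without one, the same measurement is a percentage of all single cells, which serves equally well for enrichment if the output is counted likewise.

I would run the three aliquots with the staining as planned. A well-separated 5% within the display gate justifies the sentence as written.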